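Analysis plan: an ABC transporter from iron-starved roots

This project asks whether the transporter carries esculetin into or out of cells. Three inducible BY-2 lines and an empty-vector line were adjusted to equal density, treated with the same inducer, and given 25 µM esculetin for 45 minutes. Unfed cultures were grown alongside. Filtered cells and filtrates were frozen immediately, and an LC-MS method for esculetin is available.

The primary outcome will be the share of all recovered esculetin, free and conjugated, that remains in the cells. Intracellular free esculetin will not determine direction, because an exporter can raise it while emptying a far larger glycoside pool. All three lines could share that misleading rise.

We will first compare fed and unfed controls to identify derivatives and background, looking for additions of 162.053 Da per hexose and allowing for isomers. Cells will be extracted in acidified methanol. Parent and conjugates will be quantified in extracts and filtrates, with esculin as the glycoside standard.

Amounts will be summed as moles per flask for cells (C) and medium (M). We will calculate retention as C/(C + M) and recovery as (C + M)/dose. Unequal recovery will be investigated before interpretation, since losses can imitate transport.

Reduced retention with more compound in the medium will support net export, and the converse will support import. A changed free-to-conjugate ratio at unchanged retention will suggest altered metabolism or compartmentation. This design cannot identify which form crosses the membrane.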